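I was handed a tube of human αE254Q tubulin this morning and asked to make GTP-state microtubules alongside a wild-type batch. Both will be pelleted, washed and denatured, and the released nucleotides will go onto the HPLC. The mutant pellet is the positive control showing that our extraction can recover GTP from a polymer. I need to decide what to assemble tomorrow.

Would pure Q mislead me? It would if I wanted the cap's geometry or kinetics, since it assembles too fast, curves and probably underexpands. Then I would use roughly 20% Q with 80% αE254N and tune to wild-type speed. But this control only has to contain GTP, which pure Q does, and no lattice property enters the readout. I will assemble it alone, process both pellets identically and compare the peaks with GTP and GDP standards. I will also run the last wash to check for free nucleotide carryover.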